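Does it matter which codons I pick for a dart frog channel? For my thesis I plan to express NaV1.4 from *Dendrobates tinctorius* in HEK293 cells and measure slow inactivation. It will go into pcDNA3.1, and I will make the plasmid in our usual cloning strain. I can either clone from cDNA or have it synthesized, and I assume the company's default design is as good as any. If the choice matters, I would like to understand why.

This gene recombines in *E. coli* when carried in pcDNA3.1, and it keeps doing so after default optimization for human cells. Recoded to share as little as possible with the original DNA, it is stable and produces functional channels.

The reason is unknown. Optimization might keep or introduce repeats or hidden bacterial promoters. Or leaky transcription from the vector might make a product harmful to the bacteria, whose translation the recoding happens to lower. Neither explanation is established, and you need not choose between them, because the practical steps are the same.

If you start from cDNA, try about ten clones in your usual conditions and in a strain for unstable DNA at 30 °C, next to a stable plasmid with the same backbone. Scale up, digest and fully sequence. That reveals instability without identifying its cause. Keep a clone that stays correct, verifying each preparation if it needs gentle growth.

If only your construct fails both ways, change as many bases as you can while keeping the protein identical. Order that sequence with the company's optimizer off, then repeat the check and test for currents.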